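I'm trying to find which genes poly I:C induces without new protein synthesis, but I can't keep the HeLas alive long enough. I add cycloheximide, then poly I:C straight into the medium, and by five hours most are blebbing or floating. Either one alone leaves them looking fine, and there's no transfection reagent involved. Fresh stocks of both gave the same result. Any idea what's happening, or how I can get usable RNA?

Cycloheximide is almost certainly sensitising your cells to TLR3-driven apoptosis. Poly I:C engages caspase 8 through TRIF, and short-lived cFLIP normally restrains it. Block translation and cFLIP disappears, so only the combination kills.

Add 20 to 50 µM zVAD-fmk with the cycloheximide, 30 minutes before poly I:C, and harvest at 2 to 3 hours, when most primary response genes are already up. Q-VD-OPh at 10 to 20 µM is a good alternative. HeLas generally lack RIPK3, so switching to necroptosis is unlikely.

Run a pilot at 1, 2, 3 and 5 hours, with and without inhibitor. Rescue confirms caspase dependence, and qPCR for IFIT1, IFNB1 and NFKBIA will identify the earliest useful harvest. Rinse off floaters, lyse directly in the well, and aim for a RIN above 8. If death persists, reduce the poly I:C three- to tenfold. Changing translation inhibitor won't help, as cFLIP will still fall.

For the real experiment, include vehicle, each agent alone and both, all with caspase inhibitor. Compare the combination against cycloheximide alone, because it raises many unstable transcripts by itself, and confirm the translation block with a short puromycin labelling in a spare well.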